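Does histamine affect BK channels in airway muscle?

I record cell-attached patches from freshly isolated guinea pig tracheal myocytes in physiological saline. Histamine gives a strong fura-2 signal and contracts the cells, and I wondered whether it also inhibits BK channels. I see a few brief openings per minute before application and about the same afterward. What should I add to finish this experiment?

Best answer: The usual next move is to depolarize the patch in high potassium to get more openings. That can still miss inhibition, because histamine raises calcium, which activates BK channels and can cancel an inhibitory signal. Removing calcium is risky too, since the signal might need a calcium-dependent enzyme such as cytosolic phospholipase A2.

Instead, raise calcium before histamine can. Keep 1.8 mM CaCl2 in the bath, add 1 µM ionomycin and record a stable plateau. Then add histamine with ionomycin still present. Try three to five minutes per period, extending until successive segments agree. You now have openings to suppress and calcium to support signaling. Using NPo, the mean number of open channels, calculate inhibition as 1 − NPo(histamine plus ionomycin)/NPo(ionomycin).

Support for this approach comes from limited work on angiotensin II in renal arterioles, so check with fura-2 that histamine adds no further rise in your cells. Include ionomycin-plus-vehicle patches for rundown, and watch unitary amplitude for voltage shifts. A decrease would demonstrate inhibition at high calcium, leaving its physiological size open.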